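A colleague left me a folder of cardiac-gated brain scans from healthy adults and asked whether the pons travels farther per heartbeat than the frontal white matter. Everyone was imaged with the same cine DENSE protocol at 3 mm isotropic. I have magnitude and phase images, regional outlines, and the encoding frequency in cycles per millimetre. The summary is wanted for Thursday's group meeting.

Those 3 mm voxels would worry me if I were inferring motion from brightness with phase-based optical flow, which can overstate displacement beyond about 1.8 mm. These scans are DENSE, however. Displacement is encoded directly in the MR signal phase, so that inference never occurs and I have no reason to import its cutoff.

I will proceed normally by unwrapping the phase, removing background offsets, and calculating u = Δφ/(2πkₑ), with kₑ the encoding frequency. Then I will compare peak displacement between the two regions within each person.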